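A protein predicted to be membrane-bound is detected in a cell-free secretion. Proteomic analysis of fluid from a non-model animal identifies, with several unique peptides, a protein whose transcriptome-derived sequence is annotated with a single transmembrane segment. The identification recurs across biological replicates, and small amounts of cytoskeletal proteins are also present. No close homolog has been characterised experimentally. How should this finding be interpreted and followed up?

The protein is probably a real component of the fluid, most plausibly because its supposed transmembrane segment is a cleaved signal peptide or its extracellular domain is shed. Vesicles and cell damage are the other main candidates. Traces of cytoskeleton fit either, and replication does not exclude damage caused by collection.

1. Recheck the sequence with SignalP and DeepTMHMM. A cleavable hydrophobic segment within roughly the first 30 residues suggests ordinary secretion. Even an ORF labelled complete can start too far upstream, pushing a signal peptide inward so that it resembles a transmembrane helix. If the segment is near the N terminus, trim to the nearest methionine before it and predict again. Real anchors can also pass after trimming, so check that two predictors agree on cleavage and that none of your peptides match the removed stretch.

2. Map the peptides onto the topology. Coverage confined to the extracellular domain fits shedding or signal peptide cleavage, whereas cytoplasmic tail peptides suggest intact protein. A semi-tryptic search may reveal the cleavage site. Missing transmembrane peptides mean little, as they are rarely detected.

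3. Clear fresh fluid at 2,000 and 10,000 g, then spin at 100,000 g for about 90 minutes and analyse each fraction. Secreted or shed protein should stay soluble, debris pellets early, and small vesicles pellet last. Density flotation can distinguish vesicles from aggregates.

4. Compare the fluid with its source tissue. Strong enrichment relative to actin and other membrane proteins argues against damage, and this is the best fallback when fluid is too scarce to fractionate.

Until then, report it as reproducibly detected in the secretion, with its release mechanism unresolved.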